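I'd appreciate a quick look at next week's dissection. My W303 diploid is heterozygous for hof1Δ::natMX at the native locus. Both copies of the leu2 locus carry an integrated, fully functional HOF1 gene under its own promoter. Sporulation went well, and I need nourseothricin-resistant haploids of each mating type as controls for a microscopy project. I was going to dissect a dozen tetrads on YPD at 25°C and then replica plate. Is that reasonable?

Yes, go ahead on YPD. Rich medium becomes a problem when W303 spores have no working HOF1. Those spores die on it at 25°C, and should be recovered and maintained on synthetic complete glucose medium. Your diploid has functional HOF1 at both copies of leu2, so every spore inherits the gene, whichever allele it receives at the native locus. There is no reason to pour different plates.

Digest and dissect as you normally would, and incubate at 25°C for about three days, or until the colonies are large enough to transfer. Replica plate to YPD containing nourseothricin, and test mating type with your usual testers. Expect mostly four-colony tetrads, with resistance segregating two to two and the ratio of resistant to sensitive colonies near one. A dozen tetrads should comfortably supply both mating types.

Choose a couple of resistant segregants of each type from complete tetrads, and confirm the deletion and the integrated copy by PCR. Then grow them in YPD and freeze them as usual.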